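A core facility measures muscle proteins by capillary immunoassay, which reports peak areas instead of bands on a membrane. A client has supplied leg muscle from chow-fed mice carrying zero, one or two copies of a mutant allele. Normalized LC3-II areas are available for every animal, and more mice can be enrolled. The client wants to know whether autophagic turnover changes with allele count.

Most people would first compare untreated peaks. However, steady abundance equals formation divided by the clearance rate constant, so identical peaks can conceal different turnover. Restricting clearance gives an increase of roughly flux × time × fraction blocked. Therefore, compare colchicine-minus-vehicle means across genotypes after two days at 0.4 mg/kg/day.

This requires a measurable increase. Fed mice usually provide one, though not everywhere, so verify it in fed wild types first. If it is missing, or induced flux is wanted, stimulate formation by adding approved arms fasted during treatment. Strengthening the block is unsafe, as 0.6 mg/kg can be lethal.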